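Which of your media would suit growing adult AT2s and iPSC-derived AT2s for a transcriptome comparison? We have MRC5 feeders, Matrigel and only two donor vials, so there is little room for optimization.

I'd use CK+DCI for both, with MRC5 feeders only for the adult AT2s. They need the support, but MRC5s can lower SFTPC in iPSC-derived AT2s and push some into a KRT17+ transitional state within a week, understating the resemblance. The medium is a serum-free IMDM/F12 base with 3 µM CHIR99021, 10 ng/mL KGF, 50 nM dexamethasone and 0.1 mM each of 8-bromo-cAMP and IBMX.

Seed about 5,000 adult AT2s with 50,000 MRC5s in 100 µL of 50% Matrigel per 24-well insert, adding 10 µM Y-27632 for the first three days. Feed every other day and sort live EPCAM+ cells at about three weeks, without passaging the donor cells.

Plate the faster iPSC-derived cells feeder-free at 10,000 per insert about a week before harvest, aiming for similar confluence on the same day. Report that feeders and culture time differ. Thaw one donor vial first, saving some uncultured AT2s for RNA. If growth fails, try the second in a published feeder-free adult AT2 medium such as SFFF.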